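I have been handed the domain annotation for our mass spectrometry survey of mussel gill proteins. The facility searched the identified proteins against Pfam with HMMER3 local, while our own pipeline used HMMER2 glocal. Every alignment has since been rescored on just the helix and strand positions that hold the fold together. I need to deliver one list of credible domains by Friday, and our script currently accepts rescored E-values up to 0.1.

Two programs are feeding one cutoff. I would have suspected HMMER2, which sheds loop penalties, but HMMER3's reported false hits tend to look more significant after rescoring. I will run SCOP sequences through both pipelines, collect the wrong-superfamily hits, and find the fold-critical E-value that admits 1% of each program's set. Those become my two cutoffs for the mussel proteins. I expect HMMER3's to be roughly 100 to 1,000 times stricter. That range rests on limited evidence, so I will verify my cutoffs on held-out superfamilies.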